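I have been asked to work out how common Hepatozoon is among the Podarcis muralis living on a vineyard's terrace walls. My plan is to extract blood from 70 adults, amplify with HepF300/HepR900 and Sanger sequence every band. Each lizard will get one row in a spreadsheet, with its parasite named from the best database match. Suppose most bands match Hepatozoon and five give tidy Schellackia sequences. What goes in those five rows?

I am tempted to write "Schellackia only", but a lizard carrying both parasites can give a clean Schellackia trace, so I could undercount Hepatozoon. This is known from just a few Podarcis co-infections, and my own retests will give me some idea of its frequency here. All five rows get "eimeriorinid present, Hepatozoon undetermined". I will rerun those extracts by melt-curve qPCR with JM4_F/JM5_R, including a blank and a Hepatozoon standard to locate the peak near 81°C. If the controls work, that peak means I enter a co-infection, and its absence means I enter "Hepatozoon not detected".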